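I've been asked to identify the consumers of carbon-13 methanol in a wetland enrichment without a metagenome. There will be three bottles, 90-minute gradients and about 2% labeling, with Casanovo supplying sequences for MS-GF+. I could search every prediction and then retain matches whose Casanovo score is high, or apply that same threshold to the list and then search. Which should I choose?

The obvious worry is that label will spoil de novo sequencing, but 2% is within the range where it works.

What separates the options is who is present when a scarce thing gets handed out. If unwanted claimants take a share, the wanted ones go short. I'm reminded of enzymes anchored on fat droplets in yeast, where several together can make less product than the best one alone, probably because there isn't surface enough for all.

My scarce thing is the one assignment per spectrum. An unfiltered list can hold about ten wrong sequences for each right one, including same-mass variants tailored to my data. Under the first option, some would win, and I would then throw them out along with their spectra. Methanol consumers would lose evidence even though their true peptides were in the database.

I'll take the second option, because only filtering beforehand lets those peptides win their spectra back. That can more than repay the correct predictions a strict threshold removes. I'll pool the runs, keep scores above 0.99, and search with cleavage disabled at a 1% false discovery rate. To tune the threshold, I'll repeat the whole search at several values, counting labeled peptides that appear in at least two bottles and match plausible organisms.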